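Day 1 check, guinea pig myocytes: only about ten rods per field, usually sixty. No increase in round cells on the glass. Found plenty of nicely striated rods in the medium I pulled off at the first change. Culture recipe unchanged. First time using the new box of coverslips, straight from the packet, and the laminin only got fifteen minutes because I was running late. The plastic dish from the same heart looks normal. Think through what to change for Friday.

This looks like an attachment failure. The missing rods were healthy and floating, and the plastic dish is normal, so I'll leave the isolation and medium alone. The fifteen-minute laminin coat is my first suspect, with the unwashed new glass close behind, since surface residue can stop it coating evenly. I changed both at once, so for Friday I'll fix both.

On Thursday I'll wash the coverslips in 70% ethanol, rinse well in sterile water and dry them in the hood. If water still beads up on them, they get 1 M HCl for a few hours, thorough water rinses and then ethanol. I'll thaw laminin slowly in the cold and coat at about 20 µg/ml overnight at 4°C, so running late can't shorten it. One to two hours at 37°C would also do. The laminin comes off just before plating, without letting the surface dry.

To find out which change mattered, I'll add two coverslips straight from the packet with the full coat, and two cleaned ones with only fifteen minutes. I'll keep a plastic dish as the control, plus old-box glass if any is left. All get the same cell density and about two hours undisturbed before a gentle medium change down the wall. Counting rods in five fields before and after that change will give me the answer on Friday itself.

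If only the short coat fails, it was timing. If only the unwashed glass fails, this box needs cleaning, and if both fail, I need both steps. If even cleaned, fully coated glass loses cells while plastic holds them, I'll try a fresh laminin aliquot over poly-D-lysine, then a different coverslip lot or polymer-bottom imaging dishes.

I'll also keep the medium from the first change until I've checked the glass, so any floating rods can be settled by gravity and replated. Today's sparse coverslips should still do for single-cell work.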